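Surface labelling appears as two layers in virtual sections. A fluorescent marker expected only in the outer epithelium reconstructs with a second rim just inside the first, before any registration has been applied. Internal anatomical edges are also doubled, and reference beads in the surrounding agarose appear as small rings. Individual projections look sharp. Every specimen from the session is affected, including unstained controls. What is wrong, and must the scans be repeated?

The reconstruction is almost certainly using the wrong centre of rotation, and you shouldn't need to rescan if you kept the raw projections. Over a full turn, an offset axis spreads each point into a ring, which doubles edges while leaving individual projections sharp.

1. Choose a slice containing a bead. The ring's radius in pixels is roughly the correction you need.
2. Reconstruct that slice with offsets in both directions, using the setting called centre of rotation, post-alignment or misalignment compensation. Refine in half-pixel steps until the bead becomes a point and the rims merge.
3. Repeat near the top and bottom of the volume. If the best offset changes with height, the axis is tilted in the image, so apply tilt correction or rotate the projections.
4. Reconstruct all specimens and channels, checking the value on each before registration.

If no offset works, follow a bead through the projections. It should swing smoothly from side to side and return to its starting position. Jumps or drift point to a loose mount or stage, and you would need to rescan if bead-based motion correction can't rescue the data.

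Keep the specimens until you're satisfied, and realign the axis with a pin or bead before the next session.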